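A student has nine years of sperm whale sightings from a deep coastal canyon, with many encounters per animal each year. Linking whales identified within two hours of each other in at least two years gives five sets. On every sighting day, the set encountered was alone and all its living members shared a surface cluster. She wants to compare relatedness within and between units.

Question 1. When can this linking rule mislead?

Its links never lapse, so a long record can combine gradually merging units, or matrilines that often travel apart. Yearly association networks are then needed before fixing membership.

Question 2. Does that apply here?

It does not. Every set was complete and alone at each encounter throughout a well-sampled record, so there is no convergence or recurring separation for pooling to conceal.

Question 3. What should she do?

She should accept the five units and test pairwise relatedness against shared membership by matrix permutation.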